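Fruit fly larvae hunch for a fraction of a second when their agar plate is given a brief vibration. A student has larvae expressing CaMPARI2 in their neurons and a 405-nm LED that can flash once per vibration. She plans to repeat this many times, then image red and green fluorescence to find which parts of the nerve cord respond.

Most people would flash immediately, before calcium fades. But red signal is roughly light intensity times the convertible fraction of indicator, summed over the flash. That fraction lags a brief burst, probably because calcium must accumulate and the protein switches state slowly. Even a 250-ms onset can therefore give weak, uneven labeling. It follows that she should start a 250-ms flash about 500-750 ms after each vibration. This range comes from zebrafish, and results differ between labs, so she should compare onsets of 250, 500, 750 and 1,000 ms in her larvae.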